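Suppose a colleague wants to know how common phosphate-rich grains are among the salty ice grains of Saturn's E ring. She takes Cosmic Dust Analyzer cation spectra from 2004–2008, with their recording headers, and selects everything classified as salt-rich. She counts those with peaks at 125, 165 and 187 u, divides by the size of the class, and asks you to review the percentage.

She needs a second percentage. Recognized phosphate-rich grains are concentrated in impact-triggered recordings, while most salt-rich spectra are ion-triggered, so her denominator gives a share nearly threefold lower than impact-triggered spectra alone would.

She should read the trigger mode from each header, count the N impact-triggered salt-rich spectra, and find the phosphate-rich fraction p among them, with standard error √[p(1−p)/N]. That restricted figure has not been proven more accurate, so her original stays beside it. Ask her to publish both and keep the conclusions that both support.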